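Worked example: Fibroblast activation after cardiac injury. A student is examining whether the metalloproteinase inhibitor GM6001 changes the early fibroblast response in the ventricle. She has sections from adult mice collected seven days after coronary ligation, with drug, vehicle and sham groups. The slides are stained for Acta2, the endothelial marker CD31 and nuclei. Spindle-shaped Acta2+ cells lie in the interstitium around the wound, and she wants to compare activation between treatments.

Most people would begin by counting interstitial Acta2+ cells, and here that is the right choice.

The count misleads in resected adult zebrafish hearts. There, fibroblasts activate postnb and fn1a/b without detectable acta2 induction, and the added Acta2+ cells seen with GM6001 lack a col1a2 fibroblast reporter. Even "myofibroblast-like" overstates what the stain shows in that model. These sections, however, come from adult mice, whose cardiac fibroblasts do induce Acta2 after infarction. Using the same inhibitor does not transfer the zebrafish problem to them, so the student can proceed conventionally.

1. Code the slides so that scoring is blind, and select sections at matching levels of each ventricle.
2. Confirm that arterial smooth muscle is brightly stained, and set the background using a negative staining control. Keep imaging settings constant.
3. Define infarct, border and remote zones by the same rules in every injured heart. Sample fields systematically within each zone and in corresponding regions of sham hearts.
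4. Exclude Acta2+ cells in the walls of CD31-lined vessels. Smooth muscle expresses Acta2 regardless of injury and would inflate the count.
5. Count the remaining nucleated Acta2+ cells and divide by the tissue area examined, giving cells per square millimetre.
6. Average the fields to obtain one value per zone per mouse. Compare drug with vehicle using the animal as the replicate, with shams providing the baseline.
7. Record infarct size as well, because differences in the extent of injury can affect the response.

She can report the result as myofibroblast density, defined by nonvascular Acta2 staining, and interpret it as a measure of fibroblast activation. If she also wants to know whether treatment changes the amount of scar, she should measure collagen separately.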